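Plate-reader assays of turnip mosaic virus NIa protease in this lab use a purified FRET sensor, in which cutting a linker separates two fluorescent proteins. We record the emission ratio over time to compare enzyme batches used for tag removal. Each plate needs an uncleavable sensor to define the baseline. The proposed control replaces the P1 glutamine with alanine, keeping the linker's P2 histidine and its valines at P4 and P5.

The valine at P5 could anchor a second cut, making this baseline drift.

1. Read the mutant with the cut shifted one or two residues each way, because glutamine is not always required. One residue upstream, valine occupies P4 and the new alanine supplies a favorable P1′.
2. Replace both P2 and P1 with alanine, then rescan. This removes the histidine that would serve as the shifted P1.
3. Check for fragments on a gel after incubation with active and inactive enzyme, because this escape is inferred from just one protein.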